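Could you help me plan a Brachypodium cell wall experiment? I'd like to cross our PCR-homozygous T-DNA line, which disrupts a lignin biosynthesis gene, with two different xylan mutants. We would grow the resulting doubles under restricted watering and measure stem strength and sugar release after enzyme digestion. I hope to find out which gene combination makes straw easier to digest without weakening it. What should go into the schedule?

Start a second set of crosses now, using an independent allele of the lignin gene, and budget for sequencing each line you will compare.

Descendants of one T-DNA stock can differ by a large duplication next to the insertion while giving the same insertion PCR result and looking alike in routine growth. We know this from just one Arabidopsis allele, *mdh1.1*. Whether Brachypodium stocks often do it is an open question, but such a difference could be mistaken for a xylan effect.

While crossing, grow the parent and wild type under your watering regime and look for distinct classes, plant by plant. Even if none appear, collect long reads from each finished line. Assemble the insertion site and check read depth upstream and downstream. Sequencing the parent alone won't settle what its descendants carry.

Finally, repeat the strength and digestion assays on the independently built double, to see whether the benefit depends on your original stock. Choose a combination once the flanks match, no additional rearrangement turns up, and the benefit repeats. Otherwise, select fresh lines or rebuild.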